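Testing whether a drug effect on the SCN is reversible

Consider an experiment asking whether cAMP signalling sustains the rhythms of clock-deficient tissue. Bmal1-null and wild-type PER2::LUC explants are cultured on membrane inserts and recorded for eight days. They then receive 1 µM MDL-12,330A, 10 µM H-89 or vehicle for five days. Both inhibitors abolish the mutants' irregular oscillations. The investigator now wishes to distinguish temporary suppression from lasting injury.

The customary test is to replace the medium once and wait, but this underestimates mutant recovery. After days in either inhibitor, wild-type explants resume immediately, whereas most Bmal1-null explants remain arrhythmic until a second washout. Even a reversible inhibitor such as H-89 can thus appear to cause permanent harm.

Plan both washouts from the outset. Lift each insert into a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, seal it, and record at 36 °C for three to seven days. Then repeat the transfer and record for at least a further week. Handle controls identically, and keep one mutant group in freshly renewed drug to test the effect of handling.

After removing drift, score repeated peaks against each explant's own baseline intervals, without demanding a 24-hour period. Report recovery after each washout, and leave viability challenges until last.

This advice rests on limited observations at these doses and may not extend to other clock mutants, so check both stages in your own preparation.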